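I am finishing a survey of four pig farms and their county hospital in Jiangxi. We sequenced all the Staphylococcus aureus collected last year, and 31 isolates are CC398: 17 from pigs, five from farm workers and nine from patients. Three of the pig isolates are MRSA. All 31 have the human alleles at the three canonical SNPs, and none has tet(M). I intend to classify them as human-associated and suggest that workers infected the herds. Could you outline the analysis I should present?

Hold that conclusion until you have placed the isolates among Chinese animal genomes. Your SNPs exclude only the classic livestock lineage of Europe and North America. China has a distinct animal-adapted clade, roughly half a century old, that includes pig MRSA and gives exactly those calls.

First, combine your data with international references and regional animal, worker and patient genomes. Do not filter for MRSA, because most of this clade is methicillin-susceptible. Infer a core-genome tree after masking recombination.

Second, use the SNPs to locate the classic livestock references, which usually carry tet(M). Display host, SCCmec, resistance genes, scn, chp and sak across the whole tree.

Third, classify by well-supported placement. Isolates with human SNPs that cluster with animal isolates and lack a complete immune evasion cluster are regional livestock. Supporting evidence includes tet(L), aac(6')-aph(2'') and erm(B), often together, sometimes fexA, and an SCCmec partly resembling type IX. Those clustering with human isolates and generally retaining immune evasion genes are human-associated, and hospital MRSA among them typically have a truncated type V cassette. Report other placements as unresolved.

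Fourth, use your full farm and hospital collections to find local markers. A gene qualifies if it occurs in at least 70% of isolates and 70% of sequence types from one setting, and in under 30% of each from the other. Counting sequence types limits domination by one clone, although farm markers may still mostly describe CC9.

Finally, confirm that host composition and gene content agree within each clade. Single genes mislead: aac(6')-aph(2'') is common in hospital ST239 and ST5, and pig MRSA can lack fexA.

I provisionally expect your pig isolates to be regional livestock, but sampling of farm CC398 MRSA is thin, so let your tree decide. If they are, their SNPs give no evidence of recent spread from workers. Any patient isolate beside them has livestock ancestry, without proving animal contact.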